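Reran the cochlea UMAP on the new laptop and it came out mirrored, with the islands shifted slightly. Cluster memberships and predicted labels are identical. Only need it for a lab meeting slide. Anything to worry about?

No, there's nothing to worry about, and you can use the new plot as it is. UMAP orientation is arbitrary, so a mirror image means exactly the same thing. Small shifts in the islands are also normal on a different machine, because library versions, threading and random initialization affect the layout, sometimes even with the same seed. Your identical cluster memberships and predicted labels show that the results you care about have held.

If the lab has seen the old version and you'd like it to look familiar, multiply the mirrored coordinate by minus one before plotting. That means UMAP 1 for a left-right flip, or UMAP 2 for a top-bottom flip. This is purely cosmetic and perfectly legitimate. Keeping the same colors and putting the cell type names directly on the islands will help people get their bearings just as much. If you're showing marker plots alongside it, draw them all from the same embedding so that the panels line up.

To keep the picture fixed for future talks, save the UMAP coordinates with their cell barcodes, either in the object or as a CSV, and plot from those next time.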